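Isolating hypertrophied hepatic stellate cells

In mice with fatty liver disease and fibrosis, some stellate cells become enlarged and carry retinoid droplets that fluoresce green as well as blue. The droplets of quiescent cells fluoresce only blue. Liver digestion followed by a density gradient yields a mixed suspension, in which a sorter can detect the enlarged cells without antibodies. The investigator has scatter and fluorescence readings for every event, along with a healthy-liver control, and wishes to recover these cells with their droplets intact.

Successful isolation depends chiefly on rejecting the green cells that scatter most. It seems natural to prize them, since droplets add granularity, yet after sorting most are dark under phase contrast and fluorescent across the whole cytoplasm. Checking purity by fluorescence does not distinguish them from good cells. They appear damaged, although it is unproven that they are dead or that sorting is responsible.

Begin with a 100 µm nozzle at roughly 25 psi. Gate out debris using logarithmic forward and side scatter, and discard doublets. Where cells are hard to find, stain an aliquot with SYTO16.

Next, put side scatter on a linear axis, since logarithmic display compresses the region to be divided. Where possible, take it from the 561 nm laser. This is a precaution against droplet fluorescence excited at 488 nm, and its benefit has not been measured. On the other axis, plot logarithmic green fluorescence, excited at 488 nm and collected at about 513/26. Draw the lower green boundary above the healthy control and the dim population.

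Split the bright events into medium and high scatter bands and sort a sample of each. Under phase contrast and green fluorescence, tally 100–200 cells per band as intact, opaque or non-fluorescent. Intact means that fluorescence is confined to separate droplets. Fix the scatter ceiling where opaque cells begin to dominate and collect the medium band, lowering the ceiling if necessary.

About half of these cells will be intact, with wide variation. To obtain N intact cells, sort at least N/(f × r) events, where f is the intact share of all cells scored and r is measured recovery. Allow two to three times N before handling losses.

Finally, inspect the collection and use it the same day, as the opaque share grows in culture. Pick visibly intact cells for individual measurements, and remember that bulk samples remain mixed. Experience is limited to one diet and one sorter, so establish the ceiling on your own material and instrument.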